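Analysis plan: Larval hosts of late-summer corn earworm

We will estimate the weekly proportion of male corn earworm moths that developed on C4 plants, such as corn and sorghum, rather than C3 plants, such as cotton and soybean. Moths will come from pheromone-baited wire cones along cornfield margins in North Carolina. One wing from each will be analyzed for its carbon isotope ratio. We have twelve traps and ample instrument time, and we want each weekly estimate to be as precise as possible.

The cone and collector of each trap should be wrapped in white or yellow cheesecloth, subject to a field check before sampling. Precision depends on the number of males caught. Because males locate traps visually as well as by odor, bare wire yields fewer than white-wrapped wire in this setting and would leave our intervals needlessly wide.

We will use cloth that has been dyed, fixed and washed without detergent. It will cover both parts of the trap, as there is no clear return from covering just the collector. Yellow is included because it can perform at least as well as white.

For the check, the twelve traps will form four blocks, each containing a white, a yellow and a bare cone at 20 m spacing. Positions will rotate nightly for six nights, and lures will be exchanged among traps. For each night, we will calculate each type's share as its catch divided by the catch of all three types.

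During sampling, we will classify each wing as C3 or C4 and estimate the weekly C4 proportion, p, from the n males classified. Treating moths as independent, its standard error is the square root of p(1 − p)/n. We will report 95% intervals and widen them if moths cluster by trap.

White wrapping can raise n by a factor of about 1.4, 1.8 or five, which would shrink that standard error by about 15%, 25% or 55%. Since the conditions behind the largest gain have not been identified, our precision targets will assume the smallest. We will assume no gain in weeks of very light flight, for which a benefit has yet to be shown.

A wrap whose nightly share consistently exceeds that of bare wire will go on all twelve traps for the whole study. If neither qualifies, we will sample with bare cones.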